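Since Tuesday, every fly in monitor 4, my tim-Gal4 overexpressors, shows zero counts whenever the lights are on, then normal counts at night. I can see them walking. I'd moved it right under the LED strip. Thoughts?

The LED strip is almost certainly swamping the monitor's infrared detectors. With enough stray light reaching them, a fly crossing the beam no longer registers, and counting resumes as soon as the lights go off. Zeros in all channels from visibly walking flies, starting with the move, point to the equipment rather than the genotype.

Move monitor 4 back, or dim or diffuse the strip. To confirm, watch the live counts with the lights on while you shade the monitor with cardboard. They should return immediately. You can also pass a thin rod through an empty channel, shaded and unshaded.

If shading doesn't help, the strip's power supply or dimmer may be causing electrical interference. Check the data file's status column for daytime errors, route the monitor cable away from the LED wiring and use a separate outlet. If it still fails, swap in another cable and then another monitor.

Treat the daytime data since Tuesday as missing, because those zeros will score as sleep and make your overexpressors look perfectly nocturnal. I'd leave the nights out of genotype comparisons too, since these flies had brighter days than their controls. For the rerun, match light levels across positions and mix genotypes within each monitor. Check any earlier runs near that strip as well, since partial undercounting could look like a real shift toward night activity.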